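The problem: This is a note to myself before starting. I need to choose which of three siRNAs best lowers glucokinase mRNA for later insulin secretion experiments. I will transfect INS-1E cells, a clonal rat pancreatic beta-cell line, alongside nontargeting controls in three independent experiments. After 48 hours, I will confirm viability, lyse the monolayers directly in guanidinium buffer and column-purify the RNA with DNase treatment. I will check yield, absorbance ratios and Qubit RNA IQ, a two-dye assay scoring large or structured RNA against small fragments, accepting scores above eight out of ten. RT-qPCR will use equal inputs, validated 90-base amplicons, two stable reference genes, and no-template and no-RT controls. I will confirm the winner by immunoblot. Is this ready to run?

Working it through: The decision here is only which of three siRNAs lowers the same transcript most, so a flaw would have to distort that ranking or make the winner useless.

RNA degradation comes to mind because the cells are pancreatic. However, the pancreas owes its notorious RNase load to acinar tissue, and INS-1E is a clonal beta-cell line lysed directly in guanidinium. There is no particular reason to expect damaged RNA.

Could the IQ score miss some damage anyway? It reports dye binding rather than a size distribution, and structured fragments may still score well. That would matter more for full-length sequencing or difficult specimens. With fresh monolayers, 90-base amplicons and two stable references, modest fragmentation is unlikely to change the order, so an electrophoretic trace would add little.

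Glucokinase has different first exons in liver and beta cells, which could matter for reagent design. But the amplicons are validated, and an siRNA against an absent exon would simply lose the comparison. Lingering cleavage fragments could make qPCR understate knockdown at some target sites, but the immunoblot will show whether the chosen reagent actually lowers the protein.

Genomic DNA and contamination are covered by DNase and the no-RT and no-template controls. Toxicity masquerading as knockdown is addressed by the viability check, nontargeting controls and reference genes, while three independent experiments will expose variable transfection. Off-target effects on secretion concern the interpretation of the later experiments and do not alter which siRNA lowers this mRNA best.

None of these possibilities gives a good reason to change the design, and I am confident it can make the choice you need. It is ready to run as written.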